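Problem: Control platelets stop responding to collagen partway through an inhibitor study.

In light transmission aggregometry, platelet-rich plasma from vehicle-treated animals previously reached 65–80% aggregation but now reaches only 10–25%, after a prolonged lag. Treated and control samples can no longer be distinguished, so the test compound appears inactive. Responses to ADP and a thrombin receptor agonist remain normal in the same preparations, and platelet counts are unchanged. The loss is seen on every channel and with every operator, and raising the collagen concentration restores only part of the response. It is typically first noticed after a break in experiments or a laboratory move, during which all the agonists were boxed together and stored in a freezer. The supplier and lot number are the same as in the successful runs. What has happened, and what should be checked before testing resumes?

The collagen has most likely been damaged by freezing. Standard aggregometry collagen, such as Horm type, is a suspension of native fibrils that must be kept at 2–8°C. Freezing clumps and disrupts the fibrils needed to cluster GPVI, producing a long lag and weak aggregation that extra reagent only partly overcomes. ADP and thrombin receptor peptides tolerate freezing, which explains their normal responses.

To confirm this, test the stored collagen beside a fresh, never frozen vial on the same control plasma, at about 1, 2, 5 and 10 µg/mL. Recovery to 65–80% with the fresh vial settles it. Discard all frozen stock, since mixing will not reliably restore it.

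If both vials fail, check the dilution. Use the supplier's acidic diluent, prepare working solutions daily, and mix gently before pipetting because fibrils settle. If that is in order, test the platelets with collagen-related peptide or convulxin for GPVI function, and with arachidonic acid to detect NSAID exposure.

Before resuming, establish a new concentration response curve, choose a submaximal dose, and confirm that a known inhibitor such as aspirin suppresses it. Repeat every collagen run since the freezing, as those results cannot show whether the compound works. Store the replacement separately in a box labeled "Do not freeze," away from the refrigerator's back wall.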